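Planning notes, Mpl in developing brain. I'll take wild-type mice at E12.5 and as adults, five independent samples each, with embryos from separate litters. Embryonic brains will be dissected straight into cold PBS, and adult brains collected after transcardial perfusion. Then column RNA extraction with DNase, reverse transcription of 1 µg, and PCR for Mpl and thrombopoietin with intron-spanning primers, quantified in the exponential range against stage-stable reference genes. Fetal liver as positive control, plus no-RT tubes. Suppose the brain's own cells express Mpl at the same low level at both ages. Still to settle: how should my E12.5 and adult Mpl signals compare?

Let's draw the two tubes and list what goes into each. The adult tube holds brain with most of its blood flushed out. The E12.5 tube holds brain plus the blood in its vessels and any attached meningeal plexus. Cold PBS rinses the surface but doesn't clear those vessels. So we've changed blood content along with age.

Does that matter for this transcript? Mpl is strongly expressed in megakaryocytes and haematopoietic stem and progenitor cells, and platelets carry its RNA too. At E12.5, the circulation contains large, immature platelets, megakaryocyte-lineage cells and migrating progenitors. Most blood cells are primitive erythroid cells, so we shouldn't count them all as rich sources, but we need very little from the others. As a rough illustration, if Mpl-rich material supplies 0.1% of the RNA and has a thousand times the brain's Mpl abundance, our signal doubles. We don't know the actual figures, but against low brain expression, a contribution of that order is quite plausible.

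Would our controls notice? DNase, intron-spanning primers and no-RT tubes deal with genomic DNA, whereas this is real, spliced Mpl message. Stable reference genes correct for input, and fetal liver shows that the assay works. None tells us which cells supplied the RNA, and five litters would simply reproduce the imbalance.

We should therefore expect the E12.5 Mpl signal to be higher than the adult signal, by an amount we can't fix in advance, even with identical expression in the brain's own cells. That would look misleadingly like developmental downregulation. We should strip the meninges, add unperfused adult brain and embryonic blood, and measure Pf4 and Itga2b alongside embryonic globin to gauge carryover. Unperfused adults are only a partial match because their blood differs. To assign expression to brain cells, we need sorted cells depleted of CD41- and CD45-positive material, or in situ hybridization with vascular and megakaryocyte markers.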